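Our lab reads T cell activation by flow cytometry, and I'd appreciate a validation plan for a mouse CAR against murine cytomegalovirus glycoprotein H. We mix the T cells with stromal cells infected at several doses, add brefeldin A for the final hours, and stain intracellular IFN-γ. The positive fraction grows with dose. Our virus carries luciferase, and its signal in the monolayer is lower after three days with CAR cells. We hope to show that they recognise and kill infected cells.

Your priority is to learn whether virus particles alone activate these T cells. Glycoprotein H is on virions, which become more plentiful with dose, and a stained T cell does not reveal what triggered it. Washing or UV-inactivated inoculum will not account for progeny released during coculture.

1. Plate 50,000 T cells without stroma, adding purified virions at zero and 0.5–8 infectious units per cell. Include your CAR, an irrelevant CAR and non-transduced cells, plus anti-CD3/CD28 positive controls. Harvest supernatant at 24 hours for cytokines, and stain parallel brefeldin-treated wells. Activation restricted to your CAR indicates virion recognition. Evidence across receptors is limited, so yours needs this test.

2. Quantify supernatant virus by qPCR at every infection dose. Ideally, also run target-free wells at matching genome counts. Comparable activation means particles could account for your result. Don't subtract the readings, because the stimuli may interact.

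3. Stain unpermeabilised stroma over several days and schedule coculture when surface antigen is abundant. Permeabilised staining also counts protein the CAR cannot reach.

4. Measure lysis after six hours of coculture without brefeldin. Divide supernatant luciferase by that from infected wells lacking T cells. A ratio above the non-transduced control indicates recent lysis. Separately, use virus-free cells displaying glycoprotein H to confirm that cell-bound antigen triggers the CAR.

5. Move cell-free coculture medium onto other infected cells, with and without cytokine-neutralising antibodies. Cytokines such as IFN-γ can substantially reduce viral reporter signal, so your three-day decline need not reflect killing.

6. Give the stroma an unrelated antigen and test its matching CAR across infection doses. A declining response suggests that infection suppresses T cells. Virion stimulation might conceal this for your CAR, though that is unproven.

If virions activate the CAR or remain untested, describe the flow signal as a response to antigen on cells, virions or both. Base any claim of cell recognition on steps 3 and 4.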